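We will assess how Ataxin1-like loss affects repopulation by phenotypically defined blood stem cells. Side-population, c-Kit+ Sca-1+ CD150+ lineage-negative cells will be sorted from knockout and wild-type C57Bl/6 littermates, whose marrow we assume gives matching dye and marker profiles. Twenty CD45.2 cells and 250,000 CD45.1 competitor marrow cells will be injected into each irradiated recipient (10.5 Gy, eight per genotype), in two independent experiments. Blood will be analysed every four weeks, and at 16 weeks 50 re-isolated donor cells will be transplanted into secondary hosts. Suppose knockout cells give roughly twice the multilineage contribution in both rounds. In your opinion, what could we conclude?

The measured blood cells descend from twenty sorted cells, so the first concern is what enters the gate. If the knockout altered dye efflux or marker expression, sorting could select a different population. Explaining the result would take roughly twice the proportion of functional stem cells, yet the profiles are assumed to match and the gates are stringent. Any hidden difference in potency within that gate is itself part of the question being asked.

After injection, some cells fail to reach the marrow, while others remain dormant, self-renew or differentiate. Handling losses should be similar for both genotypes, and both face the same competitor dose. Surviving host cells could inflate the donor count if they shared CD45.2, but 10.5 Gy leaves few, and CD45.1 recipients remove that ambiguity. Re-isolating fifty donor cells resets the input, so the secondary advantage cannot simply reflect transferring more cells.

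The supported conclusion is that Ataxin1-like loss gives phenotypically defined stem cells roughly twice the long-term multilineage repopulating contribution, and that this advantage persists through serial transplantation in wild-type hosts. This indicates that Ataxin1-like normally restrains their repopulating activity and is consistent with enhanced self-renewal, although it does not distinguish more frequent engraftment from greater output per engrafted cell.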